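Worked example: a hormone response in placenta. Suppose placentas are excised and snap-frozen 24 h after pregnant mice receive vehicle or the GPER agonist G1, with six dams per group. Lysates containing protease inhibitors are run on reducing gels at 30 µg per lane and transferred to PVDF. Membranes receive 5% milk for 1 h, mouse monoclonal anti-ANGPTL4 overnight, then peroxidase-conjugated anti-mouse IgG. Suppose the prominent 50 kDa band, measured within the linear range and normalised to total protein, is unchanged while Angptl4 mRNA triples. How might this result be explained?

Before looking for a biological explanation, consider what this blot detects. The peroxidase marks anything the anti-mouse IgG binds, and mouse placenta is full of maternal blood and takes up maternal IgG. On a reducing gel, that IgG yields a heavy chain at about 50 kDa, right where you are measuring ANGPTL4. Milk will not block this specific binding.

The amount is ample. With plasma IgG at roughly 1 mg/mL or more, a 30 µg lane could hold tens of nanograms, probably far more than a secreted regulator like ANGPTL4. You would therefore expect a prominent, steady band even with no ANGPTL4 present. If ANGPTL4 supplied 5% of the signal, tripling it would raise the band by only 10%. Linearity and total protein normalisation cannot reveal this.

The primary could also cross-react with another protein, but the secondary is sufficient to explain the band. Secretion or cleavage could keep tissue ANGPTL4 flat despite more mRNA, but that is worth pursuing only once the band is identified.

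Most likely, you have measured endogenous IgG heavy chain, and the ANGPTL4 protein response remains unknown. Run the same lysates with the primary omitted. I expect the 50 kDa band to persist, probably with light chain near 25 kDa. Then repeat with a validated rabbit anti-ANGPTL4 and a secondary cross-adsorbed against mouse IgG, or with a directly conjugated primary, including a positive control and ideally knockout tissue.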